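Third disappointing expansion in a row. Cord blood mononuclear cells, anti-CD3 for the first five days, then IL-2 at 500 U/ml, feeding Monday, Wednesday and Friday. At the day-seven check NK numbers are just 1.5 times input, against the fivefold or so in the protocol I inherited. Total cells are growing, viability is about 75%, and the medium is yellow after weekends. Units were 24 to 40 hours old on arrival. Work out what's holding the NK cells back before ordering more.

My best bet is cytokine starvation while anti-CD3 drives T cell overgrowth. If IL-2 really starts on day five, that's too late, so I'll check the protocol and add it from day zero. Cord NK cells also respond better to IL-15.

Next is weekend medium exhaustion, so I'll split to 0.5 million cells/ml on Fridays and feed on Sunday if yellow. Unit age comes third, and I'll request under 24 hours if starting viability was poor.

First I'll check CD3 percentages in my existing flow files. Then I'll split one unit, frozen leftovers if available, into the current protocol, day-zero IL-2, that plus 10 ng/ml IL-15, and CD3-depleted cells with both cytokines without anti-CD3. I'll count through day 14, since cord cells can lag. If all fail, I'll try irradiated K562 feeders expressing membrane-bound IL-21.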